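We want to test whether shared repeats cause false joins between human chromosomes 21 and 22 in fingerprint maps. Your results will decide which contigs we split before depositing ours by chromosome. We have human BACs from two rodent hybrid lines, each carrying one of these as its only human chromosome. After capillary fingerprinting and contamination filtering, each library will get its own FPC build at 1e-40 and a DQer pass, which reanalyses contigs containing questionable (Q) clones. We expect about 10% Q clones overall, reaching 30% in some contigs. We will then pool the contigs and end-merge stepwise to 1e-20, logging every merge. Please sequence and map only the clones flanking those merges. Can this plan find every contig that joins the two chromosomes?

Finding every join requires that each starting contig contain clones from only one chromosome, that every opportunity for mixing be recorded, and that a mixed junction be recognisable.

The first condition follows from the source material. Each hybrid carries only one human chromosome, and each library is built separately. A repeat shared by chromosomes 21 and 22 therefore cannot join them at 1e-40, because their clones are never compared. Any rodent clones that escape filtering could corrupt a contig, but could not supply the other human chromosome.

The Q clones look more troubling, since a contig with 30% may well be misassembled internally, where sequencing at merges would miss the error. Findings vary between labs on whether a high Q fraction signals such errors. However, both the build and the DQer pass operate within one library. Such errors can connect the wrong parts of one chromosome, but cannot connect 21 to 22.

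The chromosomes first meet at pooling. From then on, the only operation is end-merging, and every merge is logged. Any mixed contig must therefore contain at least one logged junction between a chromosome 21 contig and a chromosome 22 contig. This remains true when later merges bury that junction deep inside a larger contig.

Recognition is the remaining concern. Flanking clones lying in nearly identical repeats, especially on the short arms, may map equally well to both chromosomes. Their chromosome is already known from their source library, however, so ambiguous mapping cannot conceal a join. The sequence serves to assess whether shared repeats explain it.

The plan can therefore find every contig joining chromosomes 21 and 22 in this map. Sequencing and mapping only the clones flanking the logged merges should proceed as planned.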